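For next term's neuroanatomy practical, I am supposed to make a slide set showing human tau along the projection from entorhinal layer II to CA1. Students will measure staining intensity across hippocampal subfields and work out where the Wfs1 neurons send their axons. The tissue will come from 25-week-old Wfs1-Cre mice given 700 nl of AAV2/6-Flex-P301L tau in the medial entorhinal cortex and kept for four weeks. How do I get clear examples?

Choosing the right mouse is only part of it. With this same driver, a needle lowered to DV −3.7 mm puts tau in the dentate gyrus and gives fainter CA1 staining, so my slides would teach the wrong projection. Stopping at −3.3 makes CA1 prominent and leaves little in the dentate. I will test the two depths in a few animals with a reporter, at AP −4.85 and ML +3.45 mm from bregma. If HT7 staining at four weeks shows the expected pattern, I will make the class set at −3.3.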